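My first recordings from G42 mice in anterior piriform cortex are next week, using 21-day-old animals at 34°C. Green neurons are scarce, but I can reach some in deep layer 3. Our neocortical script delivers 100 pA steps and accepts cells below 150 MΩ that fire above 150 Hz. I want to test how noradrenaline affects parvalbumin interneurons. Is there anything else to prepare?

Drop those acceptance limits, because they could reject nearly every healthy cell. Where a line labels few neurons, it may be selecting a different population. Piriform G42 cells typically adapt, have roughly 450 MΩ resistance and 1 ms spikes, and reach only about 70 Hz. Use 5–10 pA increments, since 100 pA predicts a 45 mV jump. These figures are provisional, so verify them alongside green neocortical cells in the same slice, which should remain fast-spiking. For the noradrenaline question, use PV-Cre mice and confirm parvalbumin by staining.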